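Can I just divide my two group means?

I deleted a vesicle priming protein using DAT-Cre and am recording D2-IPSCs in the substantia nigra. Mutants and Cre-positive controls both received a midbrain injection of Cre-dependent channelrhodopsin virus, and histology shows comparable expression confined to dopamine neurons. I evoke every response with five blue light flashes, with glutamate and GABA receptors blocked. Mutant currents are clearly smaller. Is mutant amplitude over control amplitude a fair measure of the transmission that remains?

Best answer: Yes, the ordinary ratio suits your experiment.

It becomes misleading when the currents are evoked with an electrode in the tissue. That also recruits norepinephrine axons, whose transmitter activates D2 receptors. A dopamine neuron deletion leaves those axons working, and they can account for around half of a small mutant response. People in that position need to suppress them with the α2 agonist UK14,304 in both genotypes, show reversal with idazoxan, and compare the resistant currents.

You stimulate with light, and your opsin is confined to dopamine neurons. The flashes therefore do not drive norepinephrine axons, and you have no such contribution to remove. Go ahead as follows.

1. Keep light intensity, flash duration and train frequency identical between groups, and use one cell per slice.
2. Wait at least five minutes after break-in, deliver a train each minute, and average three stable peaks.
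3. Average the cells from each mouse, then average the mice in each genotype.
4. Compute 100 × mean mutant amplitude / mean control amplitude.
5. Resample mice with replacement within each genotype, recomputing the ratio each time. The 2.5th and 97.5th percentiles give a 95% confidence interval.
6. Check that sulpiride abolishes the small mutant response, confirming that it is a D2 current.
7. Compare responses to 1 and 10 µM dopamine, divided by cell capacitance. Similar responses support a release defect, whereas weaker ones in mutants would mean that part of the deficit could be postsynaptic.

Describe your number as the percentage of light-evoked D2 transmission remaining, since receptor current is not necessarily proportional to the dopamine released. Also be careful about claiming that the remainder works without your protein, because a little protein can persist after a conditional deletion.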